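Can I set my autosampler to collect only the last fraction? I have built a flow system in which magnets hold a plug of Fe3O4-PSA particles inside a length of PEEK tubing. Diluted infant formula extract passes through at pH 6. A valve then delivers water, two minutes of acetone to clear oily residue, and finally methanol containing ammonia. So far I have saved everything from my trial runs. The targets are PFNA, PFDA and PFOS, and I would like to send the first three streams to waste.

Those two minutes of acetone are probably your real elution. Fe3O4-PSA appears to hold long-chain PFAS by a mixture of charge and hydrophobic attraction, and acetone can free them in half a minute with no base. Putting the particles in a tube does not make them behave like a weak anion-exchange cartridge. If you collect only the ammonia stream, you will probably measure the leftovers and underestimate the contamination.

Route the acetone to polypropylene vials with no PTFE in the caps, and submit that fraction. Deal with the oil upstream by freezing the extract and filtering it before dilution.

Support for this behaviour comes from one source of particles used in suspension, so confirm it in your flow path before diverting anything to waste. Run a blank, unspiked formula and spiked formula, and add labelled standards to each stream only after collection. For each stream, absolute recovery is 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot loaded. This also shows whether you need more acetone.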